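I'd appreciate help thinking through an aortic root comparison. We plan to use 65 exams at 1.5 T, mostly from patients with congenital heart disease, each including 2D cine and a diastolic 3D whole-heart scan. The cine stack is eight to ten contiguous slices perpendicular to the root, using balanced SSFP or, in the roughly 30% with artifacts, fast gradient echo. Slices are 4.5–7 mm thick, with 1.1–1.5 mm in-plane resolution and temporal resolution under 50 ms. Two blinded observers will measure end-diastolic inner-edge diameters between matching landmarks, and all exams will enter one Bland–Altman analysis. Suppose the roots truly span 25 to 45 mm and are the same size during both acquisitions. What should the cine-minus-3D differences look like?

I'll start with slice thickness, since it is the coarsest dimension. With contiguous 4.5–7 mm slices, the widest level lies at most about 3.5 mm from a slice centre. Treating a 35 mm root as roughly spherical, that offset loses about 0.7 mm of diameter, and usually much less. Partial volume adds some blur, but the stack covers 36–70 mm, enough to include the sinuses. Motion within a 50 ms frame should also be small at end diastole.

Next I wonder about the gradient echo exams, where weaker contrast and slow flow near the wall could move the apparent edge. If that changed diameters by roughly 0.5–1 mm in 30% of exams, the pooled bias would move only 0.15–0.3 mm. Shifting it by a full millimetre would take an error above 3 mm in that subgroup, or two to three pixels, which seems unlikely in readable images. Against reader scatter of roughly 1–2 mm, the substitution should broaden the distribution only slightly. Marking those exams on the plot would reveal any larger effect.

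With matching landmarks and unchanged roots, I expect differences scattered around zero, with a mean within about 1 mm and 95% limits of agreement roughly 3–4 mm either side. I expect no important trend from 25 to 45 mm, since edge placement errors depend mainly on pixel size. One pooled Bland–Altman analysis is reasonable.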